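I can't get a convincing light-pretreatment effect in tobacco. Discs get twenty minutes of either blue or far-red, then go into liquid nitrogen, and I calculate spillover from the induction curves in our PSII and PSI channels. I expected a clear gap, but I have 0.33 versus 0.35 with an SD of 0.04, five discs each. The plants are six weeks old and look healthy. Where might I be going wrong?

You may be doing nothing wrong. Blue and far-red light mainly drive state transitions, which redistribute LHCII between the photosystems and need not change spillover much. Your difference of 0.02 also has a 95% confidence interval of about ±0.06, so a modest effect could be hidden. I'd work through these possibilities.

1. The calculation may be missing a response that did occur. From your existing traces, compare the PSI/PSII signal ratio at Fm, provided the gains were identical. It should be higher after blue. Also plot PSI against PSII fluorescence during induction: a larger intercept suggests more direct PSI excitation, while a steeper slope suggests more spillover.

2. The lights may not be producing different states. Try about 20 to 40 µmol photons per square metre per second at 470 to 480 nm, against far-red at 710 to 730 nm, with room light excluded and the discs moist. Strong blue inhibits LHCII phosphorylation and adds quenching and chloroplast avoidance. Weak 650 nm light avoids the chloroplast movements. Twenty minutes is normally enough.

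3. Freezing may be spoiling the comparison. Centres closed at freezing stay closed and inflate Fo, particularly after blue, whereas minutes of darkness let the state relax. Try a fixed 10 to 20 seconds of darkness, freeze in the dark, and check that PSII Fv/Fm is close to that of dark-adapted discs.

4. Variation between leaves may be masking the effect. Cut paired discs from the same leaf, measure the same face and analyse the differences across eight to ten plants. Unpaired, you would need about 60 per treatment to detect 0.02 reliably.

If the existing traces are ambiguous, compare 77 K emission spectra, expecting higher F735/F685 after blue, or blot for phosphorylated Lhcb2. If neither shifts, fix the illumination. If they shift and spillover stays put, report a state transition with no detectable change in spillover, along with the confidence interval.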